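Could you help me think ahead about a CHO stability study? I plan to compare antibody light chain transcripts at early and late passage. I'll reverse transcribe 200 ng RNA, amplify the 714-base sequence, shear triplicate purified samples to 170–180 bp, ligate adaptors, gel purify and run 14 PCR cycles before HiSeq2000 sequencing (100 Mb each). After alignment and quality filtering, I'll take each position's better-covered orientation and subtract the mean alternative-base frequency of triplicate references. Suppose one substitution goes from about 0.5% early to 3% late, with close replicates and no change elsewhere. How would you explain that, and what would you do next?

Let's put the scale up first. With 100 Mb over 714 bases, we have roughly 140,000-fold coverage before filtering, so even one orientation gives hundreds of variant reads early and thousands late. Light chain mRNA is abundant, so 200 ng of RNA should supply ample starting molecules.

Could our handling create the substitution? Reverse transcriptase and polymerase miscopy bases, shearing can oxidize guanine to give G-to-T calls, heat deaminates cytosine, and UV during gel excision damages adjacent pyrimidines. But both passages receive these treatments, and reference subtraction removes much of the recurring background. A more damaged late batch would show changes at many susceptible positions, whereas we see an extra 2.5 percentage points at just one.

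Could we be favouring or losing variant molecules? Ligase has end preferences, gels select by length, warm gel-dissolving buffer can disadvantage AT-rich fragments, and tubes and columns retain some DNA. These barely distinguish molecules differing by one base, especially when shearing places it at varying positions. PCR and alignment may add a slight preference, but it would apply at both passages and largely cancel. We would need the bias itself to change about sixfold, reproducibly, which is implausible.

So we read this as a real rise in a variant transcript, most likely because a subpopulation carrying a mutated transgene copy has expanded. It need not mean 3% of cells, since copy number and expression vary, and the early 0.5% is less certain because it lies nearer background. Next we translate the codon and run allele-specific digital PCR on genomic DNA and cDNA from the bank and intermediate passages, which separates expansion from altered expression or RNA editing. If the amino acid changes, we quantify it in purified antibody by LC-MS peptide mapping, then decide whether to limit cell age or change clone.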